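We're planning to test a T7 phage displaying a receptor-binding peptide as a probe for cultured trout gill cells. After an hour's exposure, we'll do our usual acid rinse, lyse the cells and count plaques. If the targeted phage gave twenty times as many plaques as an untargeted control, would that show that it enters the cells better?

It would support better entry only if the rinse clears the surface. Otherwise, stronger attachment alone could produce that difference. Acid is known to leave the polysialic acid-binding phage PK1A2 on kSK-N-SH neuroblastoma cells, which makes this worth checking in your system.

Load chilled cells with fluorescent phage, confirm by microscopy that it is still outside, and compare rinsed and unrinsed wells. Keep your rinse if it brings surface signal to background while leaving cells and internal phage intact.

If phage remains, try competition with a soluble form of your receptor. For PK1A2, the successful package comprises two medium washes, three five-minute treatments with 1 mg/mL polysialic acid in medium at 37 °C, and five PBS washes. Borrow that schedule, using your own receptor and your fish cells' normal growth temperature, and repeat the removal test.

Once a strip passes, titer matched lysed and unlysed cells for each phage, with a lysis buffer that preserves infectivity. Check that the unlysed counts are comparatively low, subtract them, and judge entry from the ratio of corrected titers at equal input.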